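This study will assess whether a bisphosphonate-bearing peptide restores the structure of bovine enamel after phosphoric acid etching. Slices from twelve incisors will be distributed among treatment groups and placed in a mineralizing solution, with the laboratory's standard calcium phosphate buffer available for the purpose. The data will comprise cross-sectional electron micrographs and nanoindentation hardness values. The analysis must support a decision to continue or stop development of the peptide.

The primary comparison will use slices held for six days at 37 °C in Gladness artificial saliva, exchanged daily. Buffer results alone will not justify stopping, because two related coatings that repair bovine enamel in saliva yield disordered mineral after three days in buffer.

Slices will receive 25 µM preassembled peptide for 12 hours. Controls will receive no coating, unmodified peptide or a known effective coating. Hardness recovery will be calculated as (treated − etched-only)/(sound − etched-only) and reported with its spread. Success will require a compact, ordered layer and recovery clearly above that of the uncoated and unmodified-peptide controls.

Is saliva certain to reveal a useful coating? No. It works for those two peptides, but its suitability for others is not established, nor is performance in the mouth. The buffer's failure is also unexplained, with spontaneous precipitation and absent growth modifiers both possible.

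If the candidate succeeds, development will continue. If only the positive control succeeds, the candidate will be rejected for these conditions. If both fail, we will troubleshoot the setup and repeat the run.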